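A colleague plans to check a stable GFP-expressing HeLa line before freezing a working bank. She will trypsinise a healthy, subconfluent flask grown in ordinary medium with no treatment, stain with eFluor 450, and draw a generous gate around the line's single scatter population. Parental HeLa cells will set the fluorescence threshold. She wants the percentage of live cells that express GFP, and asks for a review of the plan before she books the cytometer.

The plan is sound. A generous gate combined with eFluor 450 does cause trouble when HeLa cells are harvested within hours of receiving MC3 lipid nanoparticles. That treatment produces a membrane-damaged population with low forward scatter, nearly normal particle uptake and almost no early GFP. The dye labels only about half of it, so the remainder enters the live gate and lowers apparent transfection. In that setting, one checks with propidium iodide and Annexin V and back-gates the particle-positive, GFP-negative cells onto scatter.

Her cells will receive no particles, and they form one scatter population. There is no second group for the broad gate to sweep in, so she can work as usual.

1. Harvest the reporter and parental cells in the same way, neutralise the trypsin, and wash in protein-free PBS, since free protein consumes amine-reactive dye.
2. Stain with eFluor 450 at the lab's titrated dilution for 30 minutes in the cold and dark. Wash and resuspend in flow buffer.
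3. Prepare unstained parental cells, a GFP-only sample, and a dye-only mixture of live and heat-killed parental cells. Use these to set voltages, compensation and the viability boundary.
4. Draw the broad scatter gate to exclude debris, select singlets by forward-scatter area against height, and keep the dye-negative events.
5. Set the GFP threshold on live parental cells, and acquire at least 10,000 live singlets from the reporter line.
6. Divide the number of GFP-positive live singlets by all live singlets and multiply by 100. Record median GFP intensity and viability alongside that percentage.

Any dark cells within her live gate can be counted in the ordinary way, as cells without detectable reporter expression. She should book the cytometer and run the plan as written.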